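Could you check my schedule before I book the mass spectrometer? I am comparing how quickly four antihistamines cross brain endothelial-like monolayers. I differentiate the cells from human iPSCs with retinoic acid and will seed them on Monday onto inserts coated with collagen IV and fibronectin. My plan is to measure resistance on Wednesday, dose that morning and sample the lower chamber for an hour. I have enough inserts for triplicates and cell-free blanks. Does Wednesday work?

Yes, keep Wednesday. Dosing two days after seeding causes trouble with cells derived from mouse embryonic stem cells, which need about a week to tighten and until then can leak enough to blur differences between drugs. Yours come from human iPSCs, and many such models peak at about 48 hours, so waiting a week could cost you your best barrier. Confirm that resistance is in your usual range, then dose as planned. Divide each drug's accumulation rate by insert area and donor concentration, and correct for the filter with your blanks.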